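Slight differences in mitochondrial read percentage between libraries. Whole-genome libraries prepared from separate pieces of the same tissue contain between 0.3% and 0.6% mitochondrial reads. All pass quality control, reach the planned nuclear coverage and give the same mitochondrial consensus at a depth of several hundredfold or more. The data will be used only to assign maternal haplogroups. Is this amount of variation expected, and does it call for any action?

Yes, this variation is expected, and it calls for no action. A twofold range is ordinary for separate pieces of one tissue, because mitochondrial copy number varies with the local mix of cells. Small differences in extraction and library preparation also change how much mitochondrial DNA is recovered relative to nuclear DNA.

Haplogroup assignment depends on the consensus sequence, and yours is identical across libraries at a depth well beyond what is needed. The read percentage would matter if you were comparing copy number, but here there is no reason to normalise, resequence or exclude anything.

Go ahead and assign the haplogroups. If the samples are human, HaploGrep 3 is a standard choice, using variants called against the rCRS. For other species, compare the consensus with published haplogroup references in a tree. You can merge libraries from the same individual or simply use the deepest one. Record the reference and tree version, since haplogroup names can change between releases.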